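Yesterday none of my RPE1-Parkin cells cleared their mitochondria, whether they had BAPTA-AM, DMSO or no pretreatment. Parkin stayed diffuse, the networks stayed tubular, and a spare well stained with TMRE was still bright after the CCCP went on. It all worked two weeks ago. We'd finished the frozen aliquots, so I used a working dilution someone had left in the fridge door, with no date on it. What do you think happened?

The undated CCCP is almost certainly the problem, either because it had deteriorated or because it was more dilute than you assumed. An effective dose collapses the TMRE signal within minutes, so your bright well says that the mitochondria never depolarised. Without that, PINK1 doesn't accumulate, Parkin stays diffuse and the network stays tubular. The DMSO and untreated groups failed too, so yesterday's run tells you nothing about BAPTA-AM either way.

Discard that tube and make a fresh 10 or 20 mM stock from powder in dry DMSO (10 mM is about 2.05 mg/ml). Freeze dated, single-use aliquots at −20 °C, protected from light. Dilute into warm medium just before use, at the concentration that worked two weeks ago, typically 10 to 20 µM.

Before repeating the whole experiment, load two spare wells with 20 nM TMRE for 20 to 30 minutes, then add fresh CCCP to one and DMSO to the other. Image both with the same settings. The mitochondrial signal should largely disappear within 5 to 10 minutes, and in a parallel well you should see fragmentation and Parkin recruitment within one to two hours. If so, go ahead, allowing about 24 hours for clearance.

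If fresh CCCP also leaves TMRE bright, check the dilution arithmetic and then whether the medium has changed, since extra serum or BSA binds CCCP and reduces its potency. A quick titration at 5, 10 and 20 µM should settle that. If you have no powder or it seems suspect, 1 µM each of oligomycin and antimycin A is a good substitute. I would only investigate the cells, starting with an earlier passage, if TMRE drops and Parkin still doesn't move.

For the repeat, keep a TMRE well and read it before dosing the rest of the plate. It takes about half an hour and can save you the overnight run.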